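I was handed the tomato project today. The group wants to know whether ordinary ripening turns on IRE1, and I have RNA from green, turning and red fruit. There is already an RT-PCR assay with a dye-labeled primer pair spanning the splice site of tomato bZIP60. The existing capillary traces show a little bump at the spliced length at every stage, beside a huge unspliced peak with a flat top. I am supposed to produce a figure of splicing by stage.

I need to know how big that bump is with no splicing at all. In Arabidopsis, unspliced bZIP60 can give it during PCR, probably through the double hairpin. I can't assume its size in tomato, and a water blank has no template to show it. If ripening raises total bZIP60, the artifact might even rise too and mimic activation.

So I'll amplify tomato genomic DNA in replicate, roughly matched to each stage's unspliced input, with the same primers, enzyme, program and capillary run.

The flat top also worries me, because saturation would inflate a percentage. Unless dilution makes both peaks linear, I'll count copies. I'll process in vitro transcribed spliced RNA like the samples, starting at about 1 to 1,000 copies, and interpolate N within the linear range. Then I'll plot N × D / m − B, where D is cDNA dilution, m is micrograms of RNA and B is genomic background in copies per microgram.

DTT-treated tissue will be my positive control. Any stage failing to exceed mean background by three standard deviations gets labeled "no splicing detected above background."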